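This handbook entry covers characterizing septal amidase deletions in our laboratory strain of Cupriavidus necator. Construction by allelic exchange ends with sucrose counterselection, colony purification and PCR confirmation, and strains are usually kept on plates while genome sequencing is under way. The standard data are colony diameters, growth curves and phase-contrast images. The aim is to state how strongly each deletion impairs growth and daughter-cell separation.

1. Freeze several independent mutants from the counterselection plates, including tiny or tacky colonies, without waiting for sequencing. Much of the defect can disappear in about five passages with no detectable suppressor. Rebuild if only restreaked material survives.

2. Score growth, texture and morphology immediately on agar, because severe mutants may fail in broth.

3. Passage mutants and parent five times, or more to match your working culture, counting construction and freezing intermediates. Compare early and late stocks together with minimal regrowth. This is the decisive test, since the evidence comes from one other species and establishes no safe passage number.

4. Record all chain lengths and clumps in gentle wet mounts, because adaptation shows in the loss of the longest chains.

5. Assess traits separately, as some may persist while others recover.

6. Sequence both stages and complement. These check the genetic cause but cannot certify the original severity.

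7. If defects weaken, report both states with passage numbers. The earliest is your best estimate, although even a first colony may have adapted. Use passaged cultures to estimate severity only for traits that stayed unchanged.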